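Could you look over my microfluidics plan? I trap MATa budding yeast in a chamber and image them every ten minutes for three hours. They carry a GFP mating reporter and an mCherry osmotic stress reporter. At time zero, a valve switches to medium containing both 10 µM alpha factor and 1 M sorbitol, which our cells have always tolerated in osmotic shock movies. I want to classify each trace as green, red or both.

Load the inlet with 0.75 M KCl and your pheromone instead. Sorbitol that is tolerated alone can kill roughly a third of cells within two hours when pheromone is present, whereas with KCl you should lose nearer one in twenty. Trapped dead cells stay in view and can fluoresce red, so your classifier would count them as stress-only responders. These expectations rest on one strain background, so check your chamber by flowing in 0.01% methylene blue after two hours of combined treatment. Repeat that staining after each movie, discard traces from blue cells, and report the fraction discarded.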